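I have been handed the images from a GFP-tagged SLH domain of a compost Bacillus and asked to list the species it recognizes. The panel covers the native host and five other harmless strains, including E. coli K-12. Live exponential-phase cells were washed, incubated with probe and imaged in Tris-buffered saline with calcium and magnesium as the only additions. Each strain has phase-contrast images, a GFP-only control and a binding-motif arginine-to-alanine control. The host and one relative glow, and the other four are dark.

A hasty report could mark those four dark strains as unresolved and send someone back to repeat a sound experiment. That caution belongs to cells that have been exposed to EDTA, which releases lipopolysaccharide and disrupts S-layers. A surface ligand can leave with either, so a species seen only after treatment may be dark even though its native surface binds.

Were these cells exposed to anything like that? They went from culture to microscope alive, in saline with calcium and magnesium. Nothing was added to strip their surfaces, so I already have the condition that defines native binding. I can score the images in the ordinary way.

1. I will confirm that the probe labels the native host and that GFP alone does not.
2. I will check that the arginine mutant is dark on the host, since it is only a useful control if it has lost binding.
3. I will match each fluorescence field to its phase-contrast image and count only intact cells, because debris can pick up probe.
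4. I will compare the glowing relative with its own two controls at the same exposure. If both are dark, I will list it as recognized.
5. I will compare each dark strain with its GFP-only control. If the probe adds no signal, I will report no detectable binding to intact cells of that strain under these conditions.

E. coli gets the same reading as the rest. Its outer membrane could hide a deeper ligand, and permeabilizing would make sense if I had been asked about that. My job concerns the surface that the cells present, and these images address it.

I will name the strains in the table, since one strain cannot speak for a whole species. Provided the controls hold, the list can go out with no further staining.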